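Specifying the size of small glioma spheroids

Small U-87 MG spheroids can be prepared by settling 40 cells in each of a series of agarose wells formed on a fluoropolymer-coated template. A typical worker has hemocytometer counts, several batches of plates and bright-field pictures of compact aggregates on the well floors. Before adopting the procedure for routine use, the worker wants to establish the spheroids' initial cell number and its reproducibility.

The decisive information lies above the plane of those pictures. Separating gel from a template, even a coated one, can leave ragged walls that trap cells mechanically despite agarose being non-adhesive. Up to about half may be stranded, and most will not descend over the next few days. The rest compact normally. This estimate is tentative and may not transfer between templates or cell lines, so regard 40 as a maximum and measure.

First find the mean delivery, D, from roughly ten dispenses of stirred suspension. At a chosen starting time, scan the entire depth of several wells in every batch and count the cells outside the aggregate, W. The initial number is D − W, and the collected fraction is (D − W)/D. Check against nuclear counts in a few young aggregates. Give both D and D − W, with standard deviations, timing and the number of wells.

When W is essentially zero, D can stand. When it is large or erratic, consider shaping the setting agarose with a jet of filtered air, which avoids demolding, and inspect those wells too.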